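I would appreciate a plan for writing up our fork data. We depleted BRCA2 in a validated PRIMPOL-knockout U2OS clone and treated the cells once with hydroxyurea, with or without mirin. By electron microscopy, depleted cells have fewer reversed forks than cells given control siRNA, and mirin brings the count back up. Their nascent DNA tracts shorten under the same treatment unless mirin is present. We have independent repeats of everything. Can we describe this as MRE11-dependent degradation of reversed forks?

Data like these arise when stalled forks reverse and, lacking BRCA2 to stabilize RAD51 on the new arm, are resected by MRE11. Resection removes recognizable four-way junctions and labeled nascent DNA, so inhibiting it preserves both.

Recovery with mirin becomes ambiguous when forks can instead reprime through PRIMPOL, especially after earlier DNA damage. The inhibitor suppresses the resulting detectable gaps and might channel those forks into reversal. Your clone has no PRIMPOL, so that route is unavailable, and your fibers independently show the expected DNA loss. The usual interpretation is appropriate.

For each repeat, divide reversed forks by all replication intermediates scored. Plot those fractions for control and depleted cells, with and without inhibitor, and place the matching tract measurements beside them. Estimate the effect of depletion and the recovery with mirin, with confidence intervals, using independent experiments as your replicates. Include the blot confirming BRCA2 depletion.

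Then state that the results support MRE11-dependent degradation of reversed forks after BRCA2 loss. You need no additional microscopy conditions to make that claim.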